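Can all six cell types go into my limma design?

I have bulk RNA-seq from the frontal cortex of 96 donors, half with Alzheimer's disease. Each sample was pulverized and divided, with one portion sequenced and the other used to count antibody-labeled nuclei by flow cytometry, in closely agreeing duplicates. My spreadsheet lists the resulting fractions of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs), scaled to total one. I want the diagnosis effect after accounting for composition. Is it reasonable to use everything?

Yes, use your composition data as usual. OPCs become a concern when their abundance is inferred from BRETIGEA markers in bulk cortex. Those genes barely correlate, so different random subsets give different estimates, and you would normally keep just the other five types. Your fractions come from reproducible counts of nuclei, so marker gene selection plays no part and gives you no reason to discard OPCs.

Because the fractions total one, leave out one as the reference, such as neurons. Fit the other five, including OPCs, with diagnosis, batch, RNA integrity, age and sex.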